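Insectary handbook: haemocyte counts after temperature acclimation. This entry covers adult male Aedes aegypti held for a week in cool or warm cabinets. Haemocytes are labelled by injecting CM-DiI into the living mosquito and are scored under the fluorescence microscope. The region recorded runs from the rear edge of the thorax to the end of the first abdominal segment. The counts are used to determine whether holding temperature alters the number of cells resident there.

1. Chill the labelled male and leave him whole. Routine dissection damages flight muscle, which then stains with CM-DiI and conceals adjacent haemocytes.
2. Position him dorsal side up, wings parted, without squeezing the thorax. This exposes the region while sparing the fibres.
3. Count promptly through the cuticle, using fixed landmarks so that animals are comparable.
4. Dissect only afterwards. The loss in these males is not established, so recount a few and subtract each result from its intact count, noting any newly stained muscle.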